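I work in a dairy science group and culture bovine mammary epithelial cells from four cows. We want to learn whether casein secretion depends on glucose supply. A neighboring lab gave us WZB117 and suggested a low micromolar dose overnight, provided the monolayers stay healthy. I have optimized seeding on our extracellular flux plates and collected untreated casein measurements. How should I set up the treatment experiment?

Begin by finding out whether any concentration blocks glycolysis while sparing respiration. A healthy monolayer does not tell you that. In activated human CD4+ T cells, this compound can cut oxygen use at 1 µM, yet needs nearly 100 µM to halt glycolysis. Protein synthesis is energetically expensive, so a similar respiratory effect could reduce casein and pass for glucose dependence. Results differ among labs, and those numbers may not transfer to bovine epithelium, so run this check on each cow's cells.

1. Switch to flux medium with glutamine and without glucose, and measure starting oxygen consumption (OCR) and acidification (ECAR).
2. Assign wells to vehicle or to 1, 5, 12.5, 25, 50 or 100 µM WZB117. Read for roughly 25 minutes after injection. Watch OCR especially closely, because blocked uptake cannot explain a fall while glucose is absent.
3. Bring glucose to 1 g/L and note the ECAR increase. Confirm its glycolytic origin with 4.5 g/L 2-deoxyglucose. Use vehicle readings from the same moment, as glucose can itself reduce OCR.
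4. Express the glycolytic block as 1 − (treated increase/vehicle increase).
5. Express remaining respiration as (OCR just before glucose/starting OCR) in treated wells, divided by the same quantity in vehicle wells.
6. Approve only a dose that gives a strong block while respiration and viability stay within control variation across cows. Test it again overnight in your secretion medium, since glucose, serum and longer exposure may change its behavior.

Plan for the possibility that every dose fails. You would then measure casein after taking glucose away and returning it, or after exchanging it for galactose. Where the drug lowers both rates, interpret it as inhibiting both pathways, and screen any other transporter inhibitor before trusting it. As a last control, mimic the OCR decrease with a respiratory inhibitor and ask whether casein changes to the same extent.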